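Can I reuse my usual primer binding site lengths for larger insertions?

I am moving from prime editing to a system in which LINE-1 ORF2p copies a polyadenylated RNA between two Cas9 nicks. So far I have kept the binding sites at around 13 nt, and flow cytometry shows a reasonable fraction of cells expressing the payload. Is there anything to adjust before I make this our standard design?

Expressing cells arise whenever a working payload gets copied, even from the wrong starting point. ORF2p likes poly(A) and forgives mismatches, so first-strand synthesis seems often to begin on the tail. With your lengths, that junction may be only 50% clean while the other exceeds 95%.

Make about 30 nt your default for both sites. That can give roughly 80% accuracy at comparable efficiency, whereas 50 nt can depress efficiency. Few loci have been examined, so sequence each junction separately at yours and weigh its indel-free fraction alongside your flow results.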